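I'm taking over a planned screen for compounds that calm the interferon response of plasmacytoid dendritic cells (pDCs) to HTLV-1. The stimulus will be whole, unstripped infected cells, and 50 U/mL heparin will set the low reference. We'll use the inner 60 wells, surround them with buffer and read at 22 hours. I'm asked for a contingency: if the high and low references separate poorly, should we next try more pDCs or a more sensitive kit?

Evaporation at the edges is the standard suspect in a screen, but the buffer border already addresses it. I'm less comfortable that our floor depends on outcompeting the attachment of something that arrives wrapped in extracellular material. Wrapping can keep a competitor out. Worse, a molecule able to bind many partners at once may catch both the wrapping and the cell that senses it.

Unstripped cells carry their virions in biofilm, and heparin probably helps pDCs cling to it. The low reference could then sit at or above the high one. More cells or a better kit wouldn't put them in the right order, and I might abandon a sound assay.

The thing to change is the reference. In this setting heparin is expected to push contacts and interferon up, while leaving transmission without detectable change. That comes from a narrow base of evidence, so I'll check it on our line with one small plate. Using 20,000 cells of each type, I'll compare untreated wells, several heparin doses and the envelope's receptor-binding domain within each donor. A sister plate will give conjugate counts at 4–5 hours, and TLR7 agonist wells will show whether either reagent changes pDC responsiveness. The domain should lower interferon, and if it does, it becomes our floor. Any hit will then get separate contact and transmission assays before I credit it with either effect.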